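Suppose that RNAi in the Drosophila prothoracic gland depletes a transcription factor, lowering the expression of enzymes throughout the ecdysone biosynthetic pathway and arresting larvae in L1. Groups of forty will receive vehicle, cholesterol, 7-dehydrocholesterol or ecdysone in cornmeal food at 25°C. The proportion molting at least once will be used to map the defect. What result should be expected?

This score treats all progress beyond an initial threshold as equal. Such measures overrate restoration, because failures further along go unrecorded. In gene repair, a reporter with its own promoter can likewise light up many cells that make almost none of the intended protein.

Here the molt is the reporter, and the hormone output needed for continued development is the missing product. Experience with such knockdowns supplies the size of the effect: expect most larvae on either precursor to become small L2, probably through residual enzyme activity. Both supplements could then look as effective as ecdysone, wrongly suggesting inadequate cholesterol supply.

Since improvement at L2 cannot map the defect, record the stage attained on day 5 and compare each precursor with ecdysone at L3. Ecdysone should bring larvae there efficiently, while early precursors should fall well short. Add 5β-ketodiol and 5β-ketotriol, which should give progressively better rescue. That gradient differs from the sharp step expected at one limiting reaction, and from the complete cholesterol rescue of a supply defect.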